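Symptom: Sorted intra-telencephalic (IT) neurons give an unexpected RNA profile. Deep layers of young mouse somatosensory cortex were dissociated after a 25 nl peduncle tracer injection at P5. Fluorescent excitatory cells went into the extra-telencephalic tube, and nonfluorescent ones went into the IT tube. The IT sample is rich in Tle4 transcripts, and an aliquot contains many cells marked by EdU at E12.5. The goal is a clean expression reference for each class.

Young IT neurons broadly extend callosal axons, whereas extra-telencephalic neurons almost never do, so sort on that feature. Flood the corpus callosum with fluorescent cholera toxin B at P5, ahead of pruning, and collect tracer-positive cells from the opposite cortex at P10.

A small peduncle deposit marks mostly E13.5-born cells. The non-callosal E12.5 cohort stays dark and lands in your IT tube, contaminating it and making IT neurons look like the oldest class. These cells may be a TLE4-positive layer 6 population, which you can check by staining sections.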